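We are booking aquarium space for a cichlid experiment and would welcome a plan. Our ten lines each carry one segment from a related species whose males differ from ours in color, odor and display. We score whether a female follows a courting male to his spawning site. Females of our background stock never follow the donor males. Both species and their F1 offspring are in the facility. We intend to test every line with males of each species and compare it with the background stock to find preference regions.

I would change both the males and the comparison. A segment might make donor color more appealing while odor and display still cause rejection. With pure donor males, that line would look like all the others.

Begin with a pilot of donor, F1 and background males. Use the F1 males if they show the donor cues and are followed occasionally, but clearly less than background males. Check that females carrying the whole donor chromosome rank them the other way. The approach rests on limited work in flies, so let this pilot decide whether it suits your fish.

Next, assign half of each line's females to F1 males and half to background males. Score each line as the share following F1 males minus the share following background males. Seek positive scores with Fisher's exact test, Holm-corrected for ten lines.

Judge candidates against the other segment lines. Carriers may be generally less responsive than your background stock, which can masquerade as weaker preference. Repeat any hit with new males, and do not rule out a region because its line scores negative.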